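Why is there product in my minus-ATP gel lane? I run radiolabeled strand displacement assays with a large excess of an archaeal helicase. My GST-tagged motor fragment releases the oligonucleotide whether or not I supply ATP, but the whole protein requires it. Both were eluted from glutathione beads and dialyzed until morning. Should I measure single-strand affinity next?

The telling detail is that only the fragment does this. Shortened motors can apparently bring nucleotide through dialysis when whole proteins do not, and excess enzyme multiplies that supply, whatever the readout. Nobody knows how common this is.

Take A260/A280 readings of both. Protein alone gives around 0.6, while nucleotide pushes it upward. Keep exchanging the fragment's dialysis buffer until the reading stops falling, then run four lanes with equal protein: old and new stock, each plus and minus ATP. Product that now needs ATP supports carryover. Postpone binding measurements until you have that gel.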